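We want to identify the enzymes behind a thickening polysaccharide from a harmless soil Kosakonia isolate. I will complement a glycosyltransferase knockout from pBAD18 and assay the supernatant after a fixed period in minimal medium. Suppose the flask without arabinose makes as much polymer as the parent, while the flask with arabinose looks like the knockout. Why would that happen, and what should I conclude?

That pattern occurs with EAMY_2231, a putative glycosyltransferase of Erwinia amylovora, where induction also cuts the wild type's output. It is established only for that gene, so test your isolate directly.

The rescue without arabinose probably comes from a leaky promoter supplying enough enzyme. The drop on induction has no settled explanation. Surplus enzyme might disrupt polymer production, or cells delayed by overexpression might simply have secreted less by harvest.

Repeat the experiment in glucose-free medium, since glucose represses the promoter, using no arabinose and 0.2% (w/v). Your negative control is the knockout carrying empty vector. Alongside it, grow the parent with the gene and with empty vector under both conditions, and measure growth and polymer per cell density. If the induced gene lowers either relative to induced vector, induction is doing harm, and the failed rescue cannot count against the gene. That comparison will not tell you the mechanism.

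If the uninduced rescue repeats, accept that the gene complements and run your polymer assays without arabinose.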